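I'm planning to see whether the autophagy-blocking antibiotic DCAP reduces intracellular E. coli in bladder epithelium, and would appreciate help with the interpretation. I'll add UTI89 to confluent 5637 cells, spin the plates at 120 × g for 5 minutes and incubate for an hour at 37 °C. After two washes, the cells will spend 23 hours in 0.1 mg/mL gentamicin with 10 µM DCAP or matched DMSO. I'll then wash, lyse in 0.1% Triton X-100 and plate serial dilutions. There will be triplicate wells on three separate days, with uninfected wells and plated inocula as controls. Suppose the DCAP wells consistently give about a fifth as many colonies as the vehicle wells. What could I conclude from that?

Let's start with what we count: bacteria that survive gentamicin inside attached cells. DCAP goes on after the infection hour, so both arms start with the same invasion, and the difference arises afterwards.

Could we simply be losing host cells, or letting gentamicin in? DCAP acts on membranes, so that is a fair question. But for general cell loss to explain a fivefold drop, we would need to lose about 80% of the monolayer, which would be obvious and is unlikely at 10 µM. Selective leakiness of infected cells would be subtler, but it would have to expose most of the bacteria while sparing the monolayer. We can check with cell counts and propidium iodide in parallel infected wells, though I would not expect this to be the main explanation.

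Could DCAP be killing the bacteria directly? Inhibiting E. coli with an intact outer membrane generally takes higher concentrations, roughly tens of micromolar or more, so simple killing is not the favourite either. Accumulation inside cells or cooperation with gentamicin could contribute, and growth curves with and without subinhibitory gentamicin would help us size that.

So, with intact monolayers, we can conclude that 10 µM DCAP reduces the recoverable intracellular UTI89 burden by about 80% at 24 hours. Autophagy blockade is a plausible explanation, but colony counts alone do not establish it or distinguish killing from slower growth or expulsion. To claim that mechanism, we would show blocked LC3 and p62 turnover and test whether ATG5 or ATG7 loss mimics DCAP and blunts its further effect.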